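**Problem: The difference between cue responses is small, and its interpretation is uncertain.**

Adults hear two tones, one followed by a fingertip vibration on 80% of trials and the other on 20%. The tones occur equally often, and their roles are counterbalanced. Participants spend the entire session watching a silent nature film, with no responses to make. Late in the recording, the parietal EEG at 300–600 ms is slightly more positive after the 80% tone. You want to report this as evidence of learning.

**Diagnosis:** First consider what participants had to do. When people race to detect targets, the cue P300 can track whether they use the cue to prepare on that trial, so an average can understate what they know. Such tasks call for comparing cues at matched response times, and comparing fast with slow trials after the same cue. Your participants only watched a film. They had no speeded response to prepare, so the ordinary subtraction is appropriate.

**Action:** Reject artefacts by the same rules for both tones, and confirm that the measurement window ends before the vibration starts. For each person, calculate mean amplitude after the 80% tone minus mean amplitude after the 20% tone, separately for early and late blocks. Estimate the change with a confidence interval across participants. A difference that reliably grows with exposure supports learned sensitivity to the probabilities, although conscious knowledge needs its own test.

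**Check:** Laboratories have had mixed results on what cue responses reflect, so confirm that yours appears under both tone assignments.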